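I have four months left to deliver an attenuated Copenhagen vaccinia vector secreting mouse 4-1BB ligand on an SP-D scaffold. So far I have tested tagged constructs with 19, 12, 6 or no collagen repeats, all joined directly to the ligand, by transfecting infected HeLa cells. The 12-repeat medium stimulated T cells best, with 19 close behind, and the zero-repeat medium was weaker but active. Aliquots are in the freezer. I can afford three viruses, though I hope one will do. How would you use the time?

Spend it on at least two viruses, one of them without collagen. Your experiment measured what cells secrete from plasmids. Moving a collagen-containing SP-D cassette into the genome can cut its yield enough for a modest collagen-free candidate to become clearly the better product. Discovering that after a single build could use up your remaining time.

1. Quickly extend the screen with versions carrying a flexible linker between the coiled coil and ligand, since this can help the zero-repeat design. Preserve the N-terminal peptide and coiled coil so that it can still oligomerise. Freeze these supernatants too.
2. Launch the overall leader and the best zero-repeat construct together, even if the latter still ranks low. Use any third slot for another structurally distinct, active design. Choosing only the 12- and 19-repeat versions would expose both builds to the same failure.
3. Sequence and titre the recombinants, then infect parallel HeLa production cultures with one multiplicity and one harvest time. Repeat on separate days.
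4. Test dilution series on T cells, with your thawed aliquots in the same assay and empty-vector medium as background. Read off the dilution factor giving a chosen response below the plateau.
5. Calculate the ratio of those factors between designs, once for transfections and once for recombinants. Where they disagree, trust the recombinants.
6. Blot the medium for the common tag under reducing conditions. Little protein means a yield problem, while ample protein with little stimulation suggests faulty function or assembly. A non-reducing gel cannot settle assembly, because it preserves only disulfide-linked multimers.
7. Deliver the virus with the best repeatable activity per millilitre, once its replication proves comparable to empty vector.

Nobody has established why collagen might lower yield, although concentrating expression in viral factories is one possibility. Experience extends to only one fusion partner, and shorter segments such as your six repeats are untested. Keep the leader in contention until you have the infection results.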